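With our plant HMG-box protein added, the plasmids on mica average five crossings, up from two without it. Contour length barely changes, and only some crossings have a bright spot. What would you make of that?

My best bet is that the protein bends DNA and stabilizes crossovers, both familiar HMG-box behaviours. Unchanged contour length argues against extensive wrapping. Crossings without bright spots could still hold protein, since a single box is only about 10 kDa, and bare crossings are themselves raised.

Extra crossings don't establish a change in supercoiling, though, because binding alone can't alter linking number. Supercoiled plasmids can also lose most of their crossings on magnesium-treated mica, so if that's your setup, the protein might be preserving existing ones. I'd separate the possibilities in this order:

1. Repeat with nicked and linear DNA across a protein titration. Bridging should still give loops with tall junctions, while bending gives kinks and shorter end-to-end distances. An effect confined to closed circles suggests redistribution of twist and writhe, in solution or during deposition.

2. Compare crossing heights and volumes with protein-free DNA, using the same tip. A distinct taller population supports protein at junctions.

3. Deposit DNA with the protein's storage buffer alone, since salt changes can increase crossings. If you use magnesium, also try bare DNA with nickel, which retains more writhe, to see whether your baseline is artificially low. Count about 100 molecules per condition across three depositions.

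4. Relax the plasmid with topoisomerase I with and without protein, deproteinize with SDS and proteinase K, and run gels with and without chloroquine. Shifted topoisomers show that the protein constrains supercoils, probably negative ones.

For now, I'd describe it as protein-induced compaction on mica. If the spots stay ambiguous, image in liquid, since rinsing and drying can dislodge weakly bound protein.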